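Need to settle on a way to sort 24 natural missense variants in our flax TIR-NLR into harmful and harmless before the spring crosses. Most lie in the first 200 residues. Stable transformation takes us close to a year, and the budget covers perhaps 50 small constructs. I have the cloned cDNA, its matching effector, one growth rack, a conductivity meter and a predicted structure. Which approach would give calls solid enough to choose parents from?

I'd test all 24 in the full-length receptor by transient expression with the effector in tobacco, using ion leakage at a limiting receptor dose, then retest the TIR variants that pass in the isolated TIR domain. That should take three to four months. The fragment misses later variants and defects in effector-dependent activation, but it can expose signaling defects that an overexpressed full-length receptor hides.

1. Confirm first that your wild-type pair kills and neither component does alone. Nicotiana tabacum works well for flax L receptors, while N. benthamiana fits a rack better. Express the effector without its signal peptide.
2. Make the variants by site-directed mutagenesis or small fragment swaps in a 35S vector. Tag the C terminus, since the N terminus may carry a membrane anchor. Wild type, effector, catalytic glutamate and P-loop mutants, and two variants from known resistant lines bring you to about 30 constructs at most.
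3. Hold the effector at OD600 0.3 and titrate wild type from 0.3 to 0.01. Screen at the lowest reliably killing dose and one about threefold higher, keeping total OD constant.
4. Use six plants per variant in each of three runs, with wild type and an inactive control on every leaf. Stagger sowings weekly to fit the rack, and test each variant without effector to catch autoactivity.
5. Before collapse, rinse four to six discs, float them in 5 mL of water and follow conductivity for 24 to 48 hours. Scale results to the same-leaf controls, and blot the weak variants.
6. Set cutoffs beforehand, such as provisionally harmless above 80 percent of wild type at the low dose and harmful below 30 percent or autoactive. Treat the rest as unresolved.
7. If a wild-type TIR fragment (try roughly the first 250 residues) kills reliably without effector, test the passing TIR variants in it. Reduced death with normal protein marks a variant as suspect. Flax might tolerate such a change, so include a known harmless TIR variant if you have one.

Use the structure to prioritize buried and interface residues, but not to make calls. Spend the spare constructs on the TIR fragments and on complete haplotypes where a parent carries several changes.

Choose parents that match wild type at both doses and, where testable, as a fragment, then confirm them in flax with a rust isolate carrying the effector, or by agroinfiltrating the effector. Those tests are also your fallback if tobacco fails.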